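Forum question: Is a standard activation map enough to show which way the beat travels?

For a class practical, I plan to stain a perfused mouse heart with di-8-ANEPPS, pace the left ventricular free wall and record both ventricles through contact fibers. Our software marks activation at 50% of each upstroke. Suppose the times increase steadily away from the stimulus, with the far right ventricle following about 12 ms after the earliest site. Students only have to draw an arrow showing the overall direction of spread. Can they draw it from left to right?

Best answer: Each fiber collects fluorescence from many cells, and that light changes as the wave depolarizes them. Your software reduces the combined signal to one time per site, and the order of those times gives the direction of travel.

Trouble arises when someone wants to interpret a right ventricular delay of only about 1–3 ms. In preparations like yours, right ventricular signals often jump and then creep up to their peak, and their 50% times fall about 2 ms behind electrode times on average. A claim that fine would need retiming at the derivative peak and confirmation with electrodes.

Your students, however, need only the overall direction, from a steady progression spanning about 12 ms. Moving some right ventricular points a couple of milliseconds earlier would leave the arrow pointing the same way. Optical maps get this broad pattern right.

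Keep the software's usual setting. Have the class find the earliest region, follow the increasing times, and draw the arrow from left to right.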